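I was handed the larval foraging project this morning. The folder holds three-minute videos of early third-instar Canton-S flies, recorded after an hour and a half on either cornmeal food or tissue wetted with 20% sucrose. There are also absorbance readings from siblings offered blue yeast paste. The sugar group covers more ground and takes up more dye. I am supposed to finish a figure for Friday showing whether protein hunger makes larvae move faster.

The dye supports a protein appetite, but I cannot borrow it to explain the videos. That solution is 200 g/L divided by 342 g/mol, or 0.58 M, strong enough to make larvae thirsty.

What I most need is to give water back while still withholding protein. I will repeat the treatment, move some larvae onto plain water for 15 minutes, and film them beside fed siblings and siblings still on sugar. If they slow to the fed pace, as I expect, that points to water balance. A leftover gap might be nutritional. I must rinse everyone quickly and equally, or the wash itself could erase the effect.

I will also measure drinking, which should roughly double after sucrose, and repeat the yeast assay after the water break. Cornmeal food with 20% sucrose added should leave yeast intake normal if missing protein drives that appetite.

If Friday comes first, my caption will say that the faster crawling may reflect osmotic thirst, possibly alongside protein hunger, and that these data cannot separate them. Yeast intake gets its own panel.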